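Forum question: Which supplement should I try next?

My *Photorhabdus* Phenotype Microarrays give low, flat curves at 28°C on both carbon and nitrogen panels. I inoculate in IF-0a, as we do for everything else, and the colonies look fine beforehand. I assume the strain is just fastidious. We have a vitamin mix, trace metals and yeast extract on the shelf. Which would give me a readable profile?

Best answer: Trying supplements one after another leaves the cells in IF-0a, which reportedly inhibits *Photorhabdus* growth and respiration. Change the base to ammonium-free M9 salts first, keeping your dye. Carbon panels then get 0.05% w/v Casamino Acids, because inorganic nitrogen does not support the strains examined. Nitrogen panels get 20 mM D-mannose instead. Vitamins are unnecessary at 28°C.

Published support is slim, so put equal cells and dye into each fluid with both mannose and Casamino Acids. If IF-0a develops less color, suspect the base.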